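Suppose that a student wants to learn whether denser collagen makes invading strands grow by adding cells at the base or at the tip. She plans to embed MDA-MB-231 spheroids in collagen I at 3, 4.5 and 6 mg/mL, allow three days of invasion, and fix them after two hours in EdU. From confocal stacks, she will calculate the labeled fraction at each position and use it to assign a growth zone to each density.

**1. Would heavy labeling near the base show that cells are added there?**

No, it would show that DNA is copied there, and a cell is added only at division. In MDA-MB-231 strands in collagen, followers do most of the DNA synthesis, but cells shift forward during G2 and leaders divide most often. She could therefore put the growth zone at the wrong end.

**2. What should she measure?**

She should stain the same gels for phospho-histone H3, which marks mitosis. Counting the leader as rank 1, she should score up to eight cells per strand and pool ranks 5–8. For each rank, she then calculates the mitotic fraction, the EdU fraction and their ratio, M/S. Mitoses are rare, so this takes many strands from independent preparations.

**3. How should she compare the densities?**

The mismatch varies between laboratories, so she should check for it at each density. If the two profiles match throughout, EdU is a reasonable proxy. If M/S climbs toward the tip in any condition, she should assign all three growth zones from the mitotic fractions.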